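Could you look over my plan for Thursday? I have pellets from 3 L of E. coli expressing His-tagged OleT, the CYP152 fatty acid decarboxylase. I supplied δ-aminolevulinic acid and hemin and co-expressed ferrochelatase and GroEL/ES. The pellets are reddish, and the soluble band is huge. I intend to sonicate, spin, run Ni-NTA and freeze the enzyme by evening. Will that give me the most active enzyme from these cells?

A same-day preparation could look pure and red while about half its molecules have no heme. Strong expression can outrun heme loading despite all your supplements. Much of the empty protein will accept hemin after lysis, so finish on Friday.

Lyse in 50 mM sodium phosphate, 300 mM NaCl and 20 mM imidazole, pH 8.0, and spin. Add polyethylenimine to 0.1% (v/v), spin again, and measure total protein in the supernatant.

Now comes the step that matters most: add 0.02 mg hemin per mg of total protein and incubate for 16 hours. For 90 mL at 15 mg/mL, that is 27 mg. I suggest dissolving it freshly in dilute NaOH, adding it dropwise, rechecking the pH, and mixing gently at 4 °C in darkness.

Next morning, spin, load Ni-NTA, wash with 50 mM imidazole, elute with 250 mM, and desalt. Expect around 75% occupancy and roughly 1.5 times the holoenzyme. Support for those figures is narrow, so purify an untreated aliquot too and compare heme content and total activity.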